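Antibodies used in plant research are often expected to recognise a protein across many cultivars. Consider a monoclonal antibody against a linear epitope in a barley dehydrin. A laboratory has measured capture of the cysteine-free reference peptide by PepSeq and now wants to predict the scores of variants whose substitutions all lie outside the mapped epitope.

An intact epitope does not guarantee an unchanged score. Predict lower enrichment for variants that gain a lone cysteine, even though dimerisation might seem to promise stronger capture. For other substitutions, allow large departures in either direction, with no dependable ordering by amino acid.

Because this expectation comes from few antibodies, test it by placing each substitution at several flanking sites. The median ratio of cysteine-variant Z to reference Z estimates the penalty, while the other variants reveal the variation due to context. Neither effect alone shows that a cultivar's protein escapes recognition.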